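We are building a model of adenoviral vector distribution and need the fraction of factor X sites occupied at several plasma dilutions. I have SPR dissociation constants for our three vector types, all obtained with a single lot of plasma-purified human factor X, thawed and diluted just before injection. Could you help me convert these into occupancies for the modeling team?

Occupancy is [FX]/(KD + [FX]), using free factor X, but secure those constants first. Your lot may contain active factor Xa, which can skew SPR for one vector type while sparing another, and your model would inherit that bias. Block it irreversibly with GGACK (125 µM, 30 minutes on ice), dialyze, and requantify the protein. Then remeasure every vector on fresh surfaces, using only constants from good fits. Evidence for the effect is anecdotal and offers no correction factor, so include mock-treated protein on separate surfaces to learn whether your original values were affected.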